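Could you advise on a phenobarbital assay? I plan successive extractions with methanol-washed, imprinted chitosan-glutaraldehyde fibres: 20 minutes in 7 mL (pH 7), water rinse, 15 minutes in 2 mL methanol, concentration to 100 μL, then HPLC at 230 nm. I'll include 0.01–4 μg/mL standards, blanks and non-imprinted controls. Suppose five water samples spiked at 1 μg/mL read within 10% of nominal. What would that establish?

Your methanol step both elutes and regenerates the fibre, so I would first consider carryover. Adding 10% to a 1 μg/mL reading would take about 2.5% carryover from your top standard, or 10% from another spike. Phenobarbital dissolves well in methanol, which disrupts its hydrogen bonding, and 2 mL is a large excess over the coating. With washing as well, that much is unlikely. Just 0.25% from the top standard would equal your lowest, though, so put one blank directly after it.

Methanol could also leach template or glutaraldehyde-derived material that absorbs at 230 nm, and evaporation would concentrate it twentyfold. Your extracted blanks would reveal this. The water rinse may remove some analyte, but that loss cancels if your standards undergo the whole procedure.

With clean blanks, your result would establish that the method measures phenobarbital to within about 10% at 1 μg/mL in those waters, across successive extractions. This is recovery relative to your calibration and does not imply complete extraction. Accuracy near 0.01 μg/mL needs low-level spikes, while the benefit of imprinting comes from your non-imprinted comparison. I would proceed as planned.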